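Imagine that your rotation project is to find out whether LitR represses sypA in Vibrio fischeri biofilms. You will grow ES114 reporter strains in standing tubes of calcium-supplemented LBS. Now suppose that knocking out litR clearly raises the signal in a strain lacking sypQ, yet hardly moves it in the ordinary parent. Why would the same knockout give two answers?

That is how these strains behave. You get about twice the activity when sypQ is missing, and very little extra when it is present. So sharing a deletion between two strains does not guarantee that it drops out of their ratio.

Nobody knows why it happens here, and neither of the two ideas I can offer has been tested. Perhaps losing both LitR and the polysaccharide sets off stress or feedback that boosts transcription. Or perhaps LitR acts in both backgrounds, but the most active cells lodge in the biofilm and miss your assay. Notice that these ideas tell you to trust opposite pairs.

So go after the missing cells. Grow all four strains and a promoterless control. Assay your normal sample, then lyse everything left, wall growth included. Check lysis under the microscope, assay and divide by protein. Surviving clumps or signals near the control mean you must try again.

If only the normal samples disagree, suspect measurement bias. If the whole cultures agree, keep the convenient nonclumping pair. If they still disagree, describe normal biofilms from the intact pair's whole-culture result.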